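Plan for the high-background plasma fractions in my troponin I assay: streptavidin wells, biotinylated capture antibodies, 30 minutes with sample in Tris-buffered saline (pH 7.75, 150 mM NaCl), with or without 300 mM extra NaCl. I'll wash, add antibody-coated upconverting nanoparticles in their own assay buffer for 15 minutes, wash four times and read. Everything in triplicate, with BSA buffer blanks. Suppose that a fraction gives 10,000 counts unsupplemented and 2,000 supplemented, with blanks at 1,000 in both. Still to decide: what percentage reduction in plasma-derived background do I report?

The raw counts fall by 80%, but that includes signal I get without any plasma. Subtracting each matching blank leaves 9,000 counts unsupplemented and 1,000 supplemented, a reduction of 8,000 out of 9,000.

Does that blank really cancel? It contains BSA rather than plasma proteins, so it might not reproduce the baseline sticking of nanoparticles in the sample wells. It is unchanged by salt, though, and the extra salt is washed away before the particles arrive in their own buffer, so a direct effect on their binding or luminescence is unlikely. If plasma proteins blocked the surface and halved the true baseline to 500, I would get 84%. Even a zero baseline gives 80%. The exact figure shifts a little, but I have no evidence favouring either over my measured blank.

I also wonder whether 450 mM total NaCl weakens troponin capture, so that some of the lost signal is real. High-affinity antibodies usually tolerate that much salt, although individual pairs vary, and the biotin–streptavidin link will hold. For this to distort my figure, genuine troponin would have to supply a substantial part of the signal in fractions picked for high background. Even if it supplied 1,000 counts and salt abolished all of them, the background would fall from 8,000 to 1,000, which is still 87.5%. Spiked troponin recovery matters before I adopt this buffer for patient samples, but it is unlikely to change this calculation.

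I'll report an approximately 89% reduction in blank-subtracted, plasma-derived background with 300 mM extra NaCl, calculated as 100 × [1 − (2,000 − 1,000)/(10,000 − 1,000)]. I'll give the raw counts and blanks alongside it, which show that the remaining total signal is twice the blank.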